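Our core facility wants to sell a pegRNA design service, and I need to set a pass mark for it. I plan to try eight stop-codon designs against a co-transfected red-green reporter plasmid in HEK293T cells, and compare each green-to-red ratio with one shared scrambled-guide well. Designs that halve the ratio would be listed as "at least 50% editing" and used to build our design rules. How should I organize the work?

Base the pass mark on sequencing, because halving the signal does not establish that half the DNA is edited. With this kind of reporter, a targeted nickase lacking reverse transcriptase gives modestly less protein than a non-targeted editor. Your scrambled well would credit any such loss to editing, and your design rules would inherit the error. RT-qPCR won't expose it, since mRNA stays similar.

1. Clone all eight pegRNAs and a non-targeting pegRNA into the same GFP-free backbone.

2. Pair each with the editor and, separately, with Cas9 H840A nickase lacking reverse transcriptase. Every design needs its own nickase control.

3. Per well of a 24-well plate, start with 900 ng editor plasmid, 300 ng pegRNA plasmid and 30 ng reporter. Keep DNA amounts equal in nickase wells, and include replicates.

4. Harvest at 48 hours, measure the green-to-red ratio and save cells for DNA.

5. Read the controls for each design. Less protein with targeted than with non-targeted nickase means real targeting background. If both fall equally below the non-targeted editor, the plasmid swap is responsible. If neither falls, no background is detectable.

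6. Sequence the target to more than 50,000 reads per amplicon. Calculate efficiency as reads with the intended edit and no indels divided by all mapped reads.

7. Tabulate efficiency, protein reduction and the nickase result separately.

Protein loss may come out larger than sequenced editing. Background is one possible contributor, and another is that the reads include plasmids that were never expressed or edited. You therefore cannot count on background subtraction to convert fluorescence into efficiency.

Rank the designs and derive your rules from step 6, and state that the values refer to a plasmid reporter in HEK293T cells. List any design assessed only by fluorescence under "protein reduction."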